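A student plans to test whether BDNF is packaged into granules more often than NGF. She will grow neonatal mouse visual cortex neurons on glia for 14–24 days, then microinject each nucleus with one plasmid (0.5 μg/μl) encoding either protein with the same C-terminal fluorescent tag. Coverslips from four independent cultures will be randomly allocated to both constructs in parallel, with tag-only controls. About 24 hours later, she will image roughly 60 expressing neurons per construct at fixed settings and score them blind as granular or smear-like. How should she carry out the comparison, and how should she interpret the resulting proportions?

She should calculate the fraction of granular neurons for each construct within each culture, then report the four paired BDNF-minus-NGF differences with their mean and confidence interval. A paired analysis, or a logistic model allowing for culture and coverslip, is suitable. A consistently higher BDNF fraction, with diffuse tag-only controls, would support the conclusion that tagged BDNF is packaged into granules more often under these conditions.

Each neuron receives only one construct, so could differences between cells create the pattern? That would require one group to contain more neurons predisposed to look granular. Random allocation within the same cultures, matched injections and blind scoring give little reason for such a bias. The remaining variation is sampling noise. With 60 neurons per construct, the standard error of the difference is roughly nine percentage points, somewhat more if cells cluster by coverslip. A contrast such as 75% against 25%, repeated across cultures, would therefore be convincing, while a ten-point gap would be inconclusive. The proportions describe how often neurons show a granular pattern.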